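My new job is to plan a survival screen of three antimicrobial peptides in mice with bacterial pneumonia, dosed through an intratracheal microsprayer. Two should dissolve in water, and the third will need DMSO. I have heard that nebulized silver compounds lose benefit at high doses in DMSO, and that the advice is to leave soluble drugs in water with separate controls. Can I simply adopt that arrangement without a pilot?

A survival benefit is a difference from a sham, and a sham shows only what the vehicle does without drug. Anything the solvent does jointly with dose stays in my estimate. That sort of interaction is the likely explanation for the silver pattern, although the water and DMSO expectations rest on separate runs, so cohorts and inocula could account for some of the gap.

The pattern is known for SCC1 and SCC22, nebulized in 10% DMSO for mice with Pseudomonas pneumonia. I have a different drug class and delivery device, so for me it is a reason to check before calling DMSO neutral. I can still take water as my default without a pilot. It is a workable choice, though it isn't proven better side by side, and at low doses either vehicle can come out ahead.

I will dissolve the two soluble peptides in sterile water at every dose. For the third, I will start in DMSO and dilute with water to the lowest percentage that keeps its top dose dissolved, then use that percentage for both a low and a high dose. Each vehicle gets a concurrent infected sham, and benefit is treated survival minus that sham's survival. Should the third peptide do worse at its high dose, I will check airway cell toxicity and try a DMSO-free formulation before dropping it.

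What I cannot have without testing is a single ranking of all three. For that, I would run one soluble peptide at low and high doses in both vehicles, with both shams, one cohort and one inoculum. The confidence interval for DMSO benefit minus water benefit would have to exclude a decision-changing gap at each dose.

This screen doesn't need that ranking. I will go ahead, compare the two soluble peptides with each other, and judge the third against its own sham.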